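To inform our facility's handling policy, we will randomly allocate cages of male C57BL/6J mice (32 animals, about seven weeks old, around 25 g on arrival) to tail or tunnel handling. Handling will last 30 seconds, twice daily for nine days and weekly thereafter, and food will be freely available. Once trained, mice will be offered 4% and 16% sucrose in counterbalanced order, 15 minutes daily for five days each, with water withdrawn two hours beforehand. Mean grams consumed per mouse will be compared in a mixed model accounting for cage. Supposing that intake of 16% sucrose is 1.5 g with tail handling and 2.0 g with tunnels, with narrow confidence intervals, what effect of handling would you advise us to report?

A short sucrose test measures how much a mouse will voluntarily drink of a rewarding solution. With food freely available and water withdrawn for only two hours, intake over 15 minutes is driven largely by the attraction of the sucrose. Counterbalancing deals with order, and the mixed model respects the allocation of handling by cage.

Larger mice can drink more, so it is natural to ask whether raw grams could reflect body size. Here the tunnel group drinks a third more. Even if intake rose in direct proportion to weight, those mice would need to be a third heavier, roughly 33 g against 25 g. These animals share a strain, sex and age, start at similar weights and are randomly allocated. Chance or brief handling might plausibly separate the group means by a gram or so, which would account for only about 0.06 g of the 0.5 g difference. Grams per mouse is therefore a suitable outcome.

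I would report that tail handling reduced intake of 16% sucrose by 0.5 g per 15-minute session, from 2.0 g to 1.5 g, or 25% relative to tunnel handling. Give the confidence interval from the cage-adjusted model and the number of cages per group, with the 4% result alongside. The finding is consistent with reduced responsiveness to reward in tail-handled mice and supports adopting tunnel handling in your facility.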